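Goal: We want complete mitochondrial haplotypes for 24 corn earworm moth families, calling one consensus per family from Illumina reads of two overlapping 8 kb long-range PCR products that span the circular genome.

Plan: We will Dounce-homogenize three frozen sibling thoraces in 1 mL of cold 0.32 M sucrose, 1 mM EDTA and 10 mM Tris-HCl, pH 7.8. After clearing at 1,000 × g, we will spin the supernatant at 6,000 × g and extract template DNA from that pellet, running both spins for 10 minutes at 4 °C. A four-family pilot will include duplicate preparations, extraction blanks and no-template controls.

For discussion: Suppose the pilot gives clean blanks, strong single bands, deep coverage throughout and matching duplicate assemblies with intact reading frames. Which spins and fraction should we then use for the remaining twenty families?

Our 6,000 × g pellet will hold only some of the mitochondria in the thoraces. Large flight muscle mitochondria caught among myofibrils may leave with the 1,000 × g debris, while small ones and those broken by freezing may stay in the final supernatant. That would matter if we were measuring copy number or respiration. To change a consensus, though, the discarded organelles would have to carry a different majority sequence, and we have little reason to expect that sedimentation sorts them by haplotype.

Pooling three moths should be harmless for a related reason. Siblings inherit their mitochondria from the same mother, so it hardly matters if one thorax homogenizes better and supplies most of the template. A heteroplasmic mother could leave a few ambiguous positions, but a different spin would not resolve them.

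The pellet will probably also contain some nuclear DNA, so we could in principle amplify nuclear copies of mitochondrial sequence, and duplicates could repeat that error. However, such a copy would need both primer sites about 8 kb apart and would have to outcompete the abundant real template from flight muscle. It would also need intact reading frames and agreement with the other product at both overlaps to assemble into a clean circle. Together, those demands make it a very unlikely source of our consensus.

Freezing and homogenizing could leave much of the DNA too broken for long PCR, but strong single bands would show that enough long molecules remain. Deep coverage throughout would rule out a poorly represented half of the genome, and clean blanks with matching duplicates would argue against contamination or early polymerase errors. A harder spin might recover more mitochondria, but we would have no use for the extra yield.

Given that pilot, we can be quite confident in the method as written. For the remaining twenty families, we should clear at 1,000 × g, spin the supernatant at 6,000 × g, both for 10 minutes at 4 °C, and extract from the 6,000 × g pellet.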